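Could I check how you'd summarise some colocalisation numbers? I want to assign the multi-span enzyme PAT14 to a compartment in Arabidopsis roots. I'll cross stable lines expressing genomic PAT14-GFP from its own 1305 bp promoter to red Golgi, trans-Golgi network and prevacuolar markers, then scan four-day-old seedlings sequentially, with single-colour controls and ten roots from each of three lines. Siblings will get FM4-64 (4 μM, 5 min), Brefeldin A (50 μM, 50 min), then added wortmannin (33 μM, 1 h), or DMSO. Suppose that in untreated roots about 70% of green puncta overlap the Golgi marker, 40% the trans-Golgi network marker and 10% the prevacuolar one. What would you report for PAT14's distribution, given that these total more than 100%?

Let's start with what overlap scoring assumes. It works best in flat, fixed cells whose compartments stay still and lie far enough apart to resolve. Our roots instead contain small, mobile Golgi stacks, often with trans-Golgi network (TGN) just a few hundred nanometres away, near the confocal resolution limit. One green punctum can therefore overlap either marker. Since each percentage also comes from a separate cross, nothing requires a total of 100%.

Could proximity explain the whole 40%? A little over half of the Golgi-positive puncta would have to score as overlapping a neighbouring TGN, which is plausible with a generous criterion. We can check whether the signals share a centre or sit consistently offset. The drugs help too, because in roots Brefeldin A draws TGN and FM4-64 into the core of its bodies while Golgi stacks gather around them. Wortmannin-induced rings would support a prevacuolar pool. Movement between scans would tend to lower overlap, but switching channels line by line should make that minor.

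We might also wonder whether GFP misdirects the enzyme. It would have to relocate much of the protein to change our assignment. Native-promoter expression and agreement across three lines argue against overloading, although they cannot exclude a tag effect. Still, discrete puncta give no hint of the ER retention we would expect from misfolding, so I see little reason to doubt the pattern. Rescue of a pat14 mutant would add support.

We would report that PAT14-GFP is predominantly Golgi-associated, with partial TGN overlap and little prevacuolar overlap. We would give 70%, 40% and 10% as separate, non-exclusive frequencies with their variation among roots, without rescaling them or treating them as shares of the protein. A distinct TGN pool depends on the offset and drug results, and the 10% may be near chance.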